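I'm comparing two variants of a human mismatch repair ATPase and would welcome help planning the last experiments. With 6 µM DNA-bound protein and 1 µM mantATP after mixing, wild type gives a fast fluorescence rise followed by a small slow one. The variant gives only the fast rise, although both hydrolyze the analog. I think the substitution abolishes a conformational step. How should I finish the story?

First find out how tightly each DNA-bound protein holds mantADP. Your variant could make the same movement but retain less product. The dimming of freed mantADP would then subtract from the rise, at the very same rate if cleavage and release are quick.

Get kon from a diphosphate concentration series and koff from a chase with plain ADP, then divide koff by kon for Kd. Occupancy is roughly [E]/([E] + Kd). At your concentration, a Kd of 6 µM would free half the product, easily enough to conceal a small phase.

If retention is poor, raise the protein concentration or find a label whose diphosphate Kd is well below it for both proteins. Its triphosphate must still bind rapidly and be hydrolyzed. A phase recovered with another dye does not prove masking, since that dye might sense another motion, so try more protein with mantATP too.

Finally, a movement that limits cleavage shares its rate. Test their order using ATPγS with your chosen label, confirming negligible cleavage. Persistence of the slow phase argues that the movement comes earlier.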